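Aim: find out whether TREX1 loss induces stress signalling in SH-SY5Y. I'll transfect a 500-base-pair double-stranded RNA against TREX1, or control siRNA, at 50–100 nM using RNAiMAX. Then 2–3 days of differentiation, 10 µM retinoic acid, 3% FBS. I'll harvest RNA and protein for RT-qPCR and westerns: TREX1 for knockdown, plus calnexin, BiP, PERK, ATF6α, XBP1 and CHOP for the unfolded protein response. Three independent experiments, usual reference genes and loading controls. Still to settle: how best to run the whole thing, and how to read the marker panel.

Let's start with where long double-stranded RNA works as a silencing reagent: worms and flies, which dice it into siRNAs and have no interferon system. Most mammalian cells treat it as viral, which is why we normally use duplexes of about 21 nucleotides. At 500 base pairs, ours is ample to activate PKR and can engage RIG-I-like receptors and OAS/RNase L. We have no reason to count on SH-SY5Y being exempt, and at equal molarity we are delivering roughly 24 times the RNA mass of the control.

Now we follow that into the panel. PKR phosphorylates eIF2α, just as PERK does, reducing translation and inducing ATF4 and CHOP without any ER problem. Cell death and RNA degradation can distort the other markers and reference genes, while interferon can induce TREX1 itself. The short control triggers little of this, so the difference would look like a reproducible effect of TREX1 loss.

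We could also get sequence-dependent off-target silencing at 50–100 nM. That is secondary here, although it matters when we choose the replacement.

As written, we will probably see antiviral stress and toxicity that cannot be assigned to TREX1. We should instead use two or three separate conventional siRNAs at roughly 5–20 nM, with a matched control and an siRNA-resistant rescue. We keep retinoic acid and serum identical, confirm protein knockdown at harvest, and include thapsigargin as a positive control. Spliced XBP1, PERK phosphorylation, ATF6α cleavage and increased BiP would support an unfolded protein response, whereas total PERK and calnexin tell us little, and CHOP alone is not specific to the ER. We should add IFIT1 or ISG15 too, remembering that true TREX1 loss can induce them through cGAS–STING, so attribution rests on agreement between siRNAs and on rescue.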